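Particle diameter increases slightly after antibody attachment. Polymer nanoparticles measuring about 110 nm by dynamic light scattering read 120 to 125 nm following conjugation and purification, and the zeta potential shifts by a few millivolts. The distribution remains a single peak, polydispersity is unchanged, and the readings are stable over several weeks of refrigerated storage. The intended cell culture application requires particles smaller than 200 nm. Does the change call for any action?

No action is needed. An increase of 10 to 15 nm is what you would expect after attaching antibody. An IgG is roughly 10 to 15 nm across, and dynamic light scattering measures the particle together with its protein coat and associated water. A shift of a few millivolts is also normal, because conjugation changes or masks charged surface groups.

The single peak, unchanged polydispersity and weeks of stable readings all argue against aggregation, and 125 nm is comfortably below your 200 nm limit. Go ahead with the cell work, keeping to the usual routine:

- Keep the stock refrigerated and mix it gently before dosing. Avoid freezing unless you have tested a cryoprotectant.
- Measure future batches in the same buffer and at the same dilution, since zeta potential in particular depends on pH and salt.
- Include unconjugated or, ideally, isotype antibody particles in the cell experiment, since a size increase alone does not show that the antibody binds its target.

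Your present readings make a good reference for later batches. I would only revisit the preparation if the size began creeping upward, polydispersity rose clearly or a second peak appeared.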